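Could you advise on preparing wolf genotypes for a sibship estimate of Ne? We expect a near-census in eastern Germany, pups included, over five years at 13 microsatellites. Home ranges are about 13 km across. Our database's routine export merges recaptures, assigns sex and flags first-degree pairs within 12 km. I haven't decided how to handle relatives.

Filtering a near-complete sample by distance can mislead when the filter extends beyond family groups and starts discarding their neighbours. In wolves, thinning out to 25 km can lower Ne by over a third, for unknown reasons, although theory predicts an increase.

That concern requires a cutoff well beyond a home range. Your export flags pairs within 12 km, just under one range and inside the 10 to 15 km that works reasonably for Central European wolves.

Use the routine flags as they are. Drop one animal from each flagged pair, run COLONY's full-likelihood method with the appropriate mating system, and report the estimate beside the pack count in the ordinary way.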